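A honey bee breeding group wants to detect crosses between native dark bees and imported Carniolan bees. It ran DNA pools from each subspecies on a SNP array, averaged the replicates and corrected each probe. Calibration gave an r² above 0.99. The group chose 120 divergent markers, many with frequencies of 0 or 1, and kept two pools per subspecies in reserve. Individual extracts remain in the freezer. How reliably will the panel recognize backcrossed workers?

**1. Why not simply simulate crosses from the reserved pools?**

They share the same measurement errors. Noise adds apparent divergence, and rare shared alleles may read as absent, making markers look diagnostic. Fst and power can therefore be overstated despite correction and a high r².

**2. How can the group size the problem?**

Type some bees both singly and pooled, preferably bees outside the calibration set. Compute Fst both ways against one comparison population, genome-wide and for the panel. The difference is the inflation. Evidence on its usual size is thin, so this measurement matters.

**3. What should enter the simulation?**

Change 0 and 1 to 0.025 and 0.975, refining those limits from the true frequencies of missed alleles. For each frequency f in both subspecies, draw from Beta(kf, k(1 − f)) with k = 200, keeping the first value nearer than f to the other subspecies. Lower k until panel Fst drops by at least the inflation. These inputs are deliberately cautious, not unbiased. Check selection bias separately with populations uninvolved in choosing markers.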